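In solutions of purified protein in phosphate-buffered saline (PBS), 0.3% hydrogen peroxide for 15 minutes at room temperature abolishes the fluorescence of the large Stokes shift (blue-excited) red proteins LSSmScarlet, LSSmScarlet2 and LSSmScarlet3. That treatment is the mild version of the block used to suppress endogenous peroxidase before staining with horseradish peroxidase (HRP). Choosing 0.3% instead of 3% is therefore no assurance that your fluorescent reporter will survive.

Adding peroxide is enough to cause the loss, but how it acts and whether the loss is permanent are unknown. Chemical toughness does not guarantee protection, since LSSmScarlet2 and LSSmScarlet3 resist acid and denaturant better than LSSmScarlet yet also go dark. Purified mCRISPRed, another protein of this class, fares better but still loses about half its signal at 0.3% and about nine tenths at 3%.

The effect in fixed cells and tissue isn't established. Fixed, washed protein might lose less, but any substantial loss would make you miss labelled cells, especially dim ones. Check before committing your samples, and do the same for other fluorescent proteins, lower doses, peroxide in methanol and peroxide bleaching.

1. Image two spare fixed samples expressing your reporter.
2. Treat one with your intended block and the other with PBS for the same time.
3. Wash both, then image the same cells at identical settings.
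4. Divide background-subtracted intensity after treatment by that before, and count the detectable cells.

If the samples retain signal and cells equally well, keep the block and confirm once through the full staining protocol.

If the peroxide sample loses more, first try omitting the block and using a secondary antibody conjugated to a far-red dye. This needs no peroxide but gives up enzymatic amplification. If you need amplification with tyramide, a label that HRP deposits, pilot it without the block. Include a section with tyramide but no HRP conjugate to reveal endogenous background. Tyramide buffer itself typically contains about 0.0015–0.003% peroxide, so run the same before-and-after check on that step.

If the block proves necessary, image the reporter first and align those images with the stained ones. Alternatively, try an antibody against the reporter, after confirming that it works on peroxide-treated samples.

The usual block remains right for HRP staining when you do not read the reporter in that section or have already finished imaging it. Peroxide-free immunofluorescence avoids this particular problem. When you need native fluorescence after staining, use the block only once your reporter has passed the check.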